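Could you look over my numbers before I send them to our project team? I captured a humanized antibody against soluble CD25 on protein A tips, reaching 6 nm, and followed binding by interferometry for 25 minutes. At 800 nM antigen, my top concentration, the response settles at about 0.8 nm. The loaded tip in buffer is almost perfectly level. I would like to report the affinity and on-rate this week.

First find out whether that plateau lasts. Antigen binding makes some antibodies leave protein A faster, and their departure can cancel the signal from continued binding. Your level reference shows only that free antibody stays attached. Losing just 5% of your load would cost 0.3 nm, lowering the plateau and probably inflating the observed rate.

1. Put equally loaded tips into 800 nM CD25, an unrelated protein, and buffer. Add a tip carrying an unrelated antibody in CD25.
2. Let them run far beyond 25 minutes, for up to two hours.
3. Overlay the unsubtracted curves. If only your antibody in CD25 turns downward faster than the reference, that indicates induced release, even if it never sinks below the reference.
4. In that event, take your constants from antibody coupled covalently to amine-reactive tips. Subtracting or dividing by the buffer trace cannot rescue the existing run.

If there is no extra decline, ordinary referencing is reasonable. Since your associations are long, confirm that a covalent run reproduces the shapes and constants before sending them.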